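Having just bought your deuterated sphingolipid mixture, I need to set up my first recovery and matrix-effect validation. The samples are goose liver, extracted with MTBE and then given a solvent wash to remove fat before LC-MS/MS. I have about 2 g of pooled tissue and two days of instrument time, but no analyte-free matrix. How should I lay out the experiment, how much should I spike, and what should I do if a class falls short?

Spike matched aliquots at different stages. The deuterated compounds are absent from liver, so you don't need analyte-free matrix. Homogenize the pool and use 20 mg portions, spiking set A before extraction, B just before the wash and C at final reconstitution. Set D is the same spike in clean solvent. From peak areas, A/C gives overall recovery, B/C wash recovery and C/D the matrix factor.

Use the first morning to measure endogenous levels, then spike at about 0.3, 1 and 3 times those of typical species. Roughly 0.2 nmol ceramide and 2 nmol sphingomyelin per portion is a reasonable starting point, as your mixture's ratios allow. Four replicates per level, plus three unspiked portions to check interference, use under 0.8 g. Randomize injections, include blanks and save day two for repeats.

Aim for recovery above 70%, CVs within 15% and matrix factors of 0.8 to 1.2. Lower recovery is workable if it is consistent and the standard tracks its analytes.

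If B/C is low, analyze the discarded wash. Ceramides are most vulnerable in hexane/methanol, where even a few percent water pushes them into the hexane, although dry methanol carries over more fat. If that is your wash, compare 0%, 2% and 5% water and use the least that clears enough triglyceride. You can also back-extract the hexane, rechecking carryover, or switch to silica SPE. If A falls well below B, repeat the MTBE extraction, or use single-phase butanol/methanol for sphingoid base phosphates. For suppression, dilute fivefold before changing the gradient.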